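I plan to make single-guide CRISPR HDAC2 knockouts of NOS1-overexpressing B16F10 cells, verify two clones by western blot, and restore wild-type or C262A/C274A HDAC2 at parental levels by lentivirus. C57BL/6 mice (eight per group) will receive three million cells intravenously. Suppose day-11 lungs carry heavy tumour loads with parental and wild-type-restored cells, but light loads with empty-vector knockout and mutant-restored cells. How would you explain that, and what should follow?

NOS1 makes nitric oxide, which can S-nitrosylate HDAC2 at cysteines 262 and 274 and alter its association with chromatin. Replacing those cysteines with alanine removes the modification sites while generally preserving deacetylase activity. Restoring each version in the same knockout clones therefore tests whether those residues matter, and intravenous injection measures the cells' ability to colonise the lung.

A single guide could cut elsewhere, and HDAC1 or HDAC3 might adjust to the loss of HDAC2. However, off-target edits would be shared by all derivatives of a clone, so they cannot explain why wild-type HDAC2 restores tumour load while empty vector does not. Compensation would tend to mask the knockout's effect, and the two restored lines carry the same amount of HDAC2 anyway. With two clones behaving alike, the related enzymes do not undermine the attribution.

Your result would mean that efficient lung colonisation by these cells requires HDAC2 and one or both of those cysteines. The likeliest explanation is that NOS1 promotes colonisation by S-nitrosylating HDAC2.

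Next, test that chemical link with a biotin-switch assay, expecting a signal on wild-type HDAC2 that falls with NOS1 inhibition and is largely absent from the mutant. Then compare interferon-stimulated gene expression, lung immune infiltrates and growth in culture. If the modification works through immune escape, the gap between wild-type and mutant tumour loads should narrow in immunodeficient mice.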